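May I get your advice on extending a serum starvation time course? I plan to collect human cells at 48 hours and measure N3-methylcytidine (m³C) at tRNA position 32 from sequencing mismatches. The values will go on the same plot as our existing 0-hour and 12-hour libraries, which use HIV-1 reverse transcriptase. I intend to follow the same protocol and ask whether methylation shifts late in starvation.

For a fresh mapping project I would suggest ProtoScript II, because the HIV reaction loses more reads to stops on synthetic m³C RNA. Your new values, however, must be compared directly with HIV libraries. Mismatch rates depend on the reaction as well as the methylation, so switching at 48 hours could create an apparent late response.

Match the earlier enzyme amount, buffer, dNTPs, temperature and incubation time, along with the adapters and analysis settings. Prepare biological replicates, and include unstarved cells in the new batch to reveal drift between preparations. Demethylate part of each sample with AlkB to confirm that the mismatches fall.

At each position 32, divide non-C calls by coverage, applying the same depth requirement to every time point. Compare the 48-hour rates with the earlier ones, judging any shift against replicate scatter and the unstarved control. Describe it as a relative change, because absolute methylation requires calibration.

Go ahead with your HIV protocol unchanged for the whole series.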